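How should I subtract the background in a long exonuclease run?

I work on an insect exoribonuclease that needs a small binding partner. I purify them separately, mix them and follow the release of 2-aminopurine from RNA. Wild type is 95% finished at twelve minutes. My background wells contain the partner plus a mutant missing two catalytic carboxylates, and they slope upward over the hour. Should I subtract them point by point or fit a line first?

Do neither, because those wells may contain real enzyme activity. Use substrate without protein as the baseline, and calculate conversion as (F − F_RNA)/(F_free − F_RNA), where the standards are equimolar intact RNA and free reporter.

Removing catalytic residues does not guarantee a dead enzyme. The comparable SARS-CoV-2 nsp14 mutant, D90A/E92A, is still disputed, with no established explanation for the conflicting results. You will have to check your own protein.

Long runs make weak activity look large. To first order, conversion is 1 − exp(−3rt/T), where r is the relative rate, t is elapsed time and T is the time wild type needs to reach 95%. With your timing, a hypothetical mutant retaining 5% would convert about half the RNA in an hour. Compare lags and slopes per unit enzyme instead of endpoints.

The most useful next plate has the partner alone, each nuclease alone and both mixtures, all at matched concentrations. If one component reproduces the climb, suspect contaminating RNase. If the climb requires mixing, intrinsic catalysis is supported, although traces of wild type would behave similarly. Follow up on a gel, and state your conditions and detection limit with the result.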